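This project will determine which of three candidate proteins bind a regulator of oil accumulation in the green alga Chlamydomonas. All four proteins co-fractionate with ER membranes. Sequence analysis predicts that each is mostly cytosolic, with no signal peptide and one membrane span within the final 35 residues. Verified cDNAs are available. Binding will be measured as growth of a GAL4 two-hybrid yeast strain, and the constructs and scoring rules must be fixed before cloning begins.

The primary analysis will use full-length proteins, each retaining its membrane span and native stop codon, with GAL4 domains fused at the N-terminus. Restricting the test to soluble domains could miss every partner, because a tail anchor may contribute to binding or to positioning.

Constructs ending immediately before the span will be assayed concurrently as a secondary analysis. Every pair will be tested in both bait and prey orientations, with neither, either or both anchors removed. Histidine and adenine selection will be recorded separately.

A pair will count as positive only if its empty-vector controls and pairings with an unrelated tail-anchored ER protein remain negative. Loss of growth after truncation will be reported as anchor dependence only when immunoblotting detects the truncated fusion, and it will never overrule a controlled full-length positive. Growth without either anchor will indicate that the cytosolic domains suffice.

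Because no general success rate is known, wholly negative pairs will be classed as unresolved and referred for split-ubiquitin testing. Positives will require co-localization and reciprocal co-immunoprecipitation in the alga.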